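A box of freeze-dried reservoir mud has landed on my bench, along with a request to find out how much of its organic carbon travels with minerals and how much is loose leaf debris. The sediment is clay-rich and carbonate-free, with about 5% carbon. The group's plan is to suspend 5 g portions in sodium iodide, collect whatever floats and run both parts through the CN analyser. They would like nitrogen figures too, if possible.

Clay that has sat in concentrated sodium iodide will be loaded with sodium. It stays flocculated while the brine is strong, but fresh water is likely to disperse it and dissolve organic matter. In topsoil, three washes can take something like a tenth of all the carbon. I cannot assume that figure for mud, so I will measure carbon in the washings of one spare portion.

The real samples get no wash. Once I have verified that the iodide contains no C or N, I will siphon off the brine, dry the sediment and any transfer water at about 50 °C to constant mass, weigh it salty and grind everything. It then belongs in a desiccator, because iodide takes up moisture.

Mineral-bound carbon per kilogram of mud is the measured concentration times salty mass over starting dry mass, which cancels the dilution. I will check the summed fractions against whole mud. Nitrogen recovery can be poor with iodide regardless of washing, so those figures get a caveat. I must also arrange halogen trapping.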